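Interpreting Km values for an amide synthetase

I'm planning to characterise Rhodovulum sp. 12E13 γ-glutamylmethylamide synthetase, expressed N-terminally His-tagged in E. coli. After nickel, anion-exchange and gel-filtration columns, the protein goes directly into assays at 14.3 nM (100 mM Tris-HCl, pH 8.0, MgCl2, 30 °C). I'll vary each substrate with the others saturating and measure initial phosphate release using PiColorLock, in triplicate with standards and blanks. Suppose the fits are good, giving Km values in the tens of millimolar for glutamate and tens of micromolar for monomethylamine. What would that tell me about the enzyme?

The comparison I'd examine first is between your reaction wells and phosphate standards. A constant difference in colour yield changes Vmax but cancels out of Km. In the glutamate series, however, the matrix changes along the curve, reaching hundreds of millimolar, which could alter the acidic colour reaction or introduce phosphate. Enzyme-free blanks at each concentration correct the added background, while a phosphate spike at low and high glutamate checks the slope. Such effects, along with changing ionic strength, might shift Km by tens of percent or even twofold, but are very unlikely to create a thousandfold gap.

Those blanks would miss enzyme-dependent phosphate release without methylamine, for example from ammonium in the concentrated glutamate. An illustrative 0.01 mol% impurity in 300 mM glutamate gives 30 µM ammonium. That would matter if the enzyme used it about as efficiently as methylamine, but these synthetases generally prefer methylamine strongly. Substantial contaminating ATPase is also unlikely after three columns. Your zero-methylamine point, with enzyme present, covers both.

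Methylamine depletion is worth a quick calculation too. At an assumed turnover of 5 per second, 14.3 nM enzyme produces about 4 µM phosphate per minute at saturation, so the lowest concentrations need short incubations. Provided your rates really are initial, this is handled, and modest depletion would raise the apparent Km, understating the contrast. The enzyme itself is far too dilute to sequester the substrate.

I'd take the result at face value: under these conditions, the enzyme reaches half-maximal rate at roughly a thousandfold lower concentration of methylamine than glutamate, with a correspondingly higher kcat/Km for methylamine. That suits an enzyme capturing a scarce amine using an abundant cellular metabolite, and its rate could still respond to physiological changes in glutamate. Report these as apparent Km values at the stated cosubstrate concentrations, since in a three-substrate reaction they are not binding constants.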